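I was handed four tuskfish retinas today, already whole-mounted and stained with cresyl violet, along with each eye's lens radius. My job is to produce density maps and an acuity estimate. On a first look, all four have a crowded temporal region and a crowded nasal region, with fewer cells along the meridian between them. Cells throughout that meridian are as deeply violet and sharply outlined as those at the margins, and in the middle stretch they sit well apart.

Two patches along the meridian make me ask whether I am seeing a streak with part of it missing. That happens when thick vitreous stays on the central retina and weakens the stain, hiding cells while the periphery looks fine. It would leave faint areas, though. Here the cells stain equally well all the way across, and the gap consists of dark cells with space between them. The arrangement also recurs in all four retinas. I can take the two peaks as real and count these slides as they are.

First I will outline each retina and set a grid giving about 200 sites. I will divide each count by the frame area to get cells/mm², and check that the coefficient of error is below 0.1. Then I will resample both dense regions at half the grid size so that I do not step over the maximum.

If I cannot tell displaced amacrine cells from ganglion cells, I will count both and say so. I will not subtract a flat percentage, because in reef fish those cells lie mainly outside the specialised regions, and I would probably push the peaks too low.

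For each eye, focal length f is 2.55 times the lens radius in millimetres. One millimetre of retina covers a = arctan(1/f), with my calculator set to degrees. Taking the highest density as D, I get acuity from √D/(2a) in cycles/degree.

Last, I will set the maps beside any cone maps and those of related fish, bearing body size in mind. The usual range for shallow reef fish is 4–27 cycles/degree, and I would expect behavioural acuity to fall below my anatomical figure. My report will describe two areas of high density, give the estimate for each eye, and note that staining was even.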